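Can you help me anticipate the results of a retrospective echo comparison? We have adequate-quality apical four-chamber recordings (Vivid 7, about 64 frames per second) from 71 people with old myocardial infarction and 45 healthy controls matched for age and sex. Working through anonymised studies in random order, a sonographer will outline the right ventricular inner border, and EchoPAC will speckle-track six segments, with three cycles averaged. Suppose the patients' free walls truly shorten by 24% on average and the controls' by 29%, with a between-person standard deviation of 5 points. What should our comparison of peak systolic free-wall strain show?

A misleading result that survived random ordering and cycle averaging would need a consistent error in what was tracked. One candidate is the segment average, because three of the six segments are septal. Including them would lower strain magnitudes and mix in left ventricular infarct damage. EchoPAC reports segments separately, however, so using the basal, mid and apical free-wall values avoids this.

Another is a tracking region that overlaps the pericardium beside the thin free wall, underestimating shortening. To erase the difference, this would have to cost controls about five points more than patients. That is unlikely with adequate images, one method and a frame rate of 64 per second, which is sufficient for peak systolic strain. A small shared bias is more plausible.

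The standard error of the difference is 5 × √(1/71 + 1/45), or about 0.95 points. Adding roughly 2 to 3 points of measurement noise raises it only to about 1.1.

The comparison should show free-wall strain near −24% in patients and −29% in controls, a difference of about 5 points with a 95% confidence interval of roughly 3 to 7, and probably p below 0.001. Individual values will overlap considerably, but the reduced shortening in patients should be clear.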